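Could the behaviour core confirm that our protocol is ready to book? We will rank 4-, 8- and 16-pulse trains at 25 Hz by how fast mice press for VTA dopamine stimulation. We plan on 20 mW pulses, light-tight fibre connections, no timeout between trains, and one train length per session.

Visible flashes could act as cues, but your light-tight connections take care of leakage. Our question is whether so forgiving a test can grade anything, since an output that is easily filled hides differences in its input. Counts of protein-coated parasite vacuoles have this flaw, because a vacuole can lose much of its coat and still score positive.

Likewise, a much weaker train may still elicit full pressing, probably limited by motor speed, giving you a false tie.

Please book a pilot first. Immediate re-arming can mask differences among these trains that a 1 s lockout after offset uncovers. Labs don't all agree: 3 s suppresses responding in one mouse setup, though rats can handle 20 s. Include ratios of 5–10, which can separate frequencies in rats but may prove too costly here. Start the lockout at 1 s, lengthening it if every train stays near baseline and shortening it if all approach extinction.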